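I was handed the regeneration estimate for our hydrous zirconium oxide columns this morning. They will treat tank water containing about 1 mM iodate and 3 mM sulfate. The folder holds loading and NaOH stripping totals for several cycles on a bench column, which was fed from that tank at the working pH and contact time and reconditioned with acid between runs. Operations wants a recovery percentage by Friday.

My first question is what the column was loaded from, since the iodate that resists alkali varies with the feed. Concentrated pure iodate leaves a residue that mostly disappears in more dilute water containing sulfate, possibly through competition for the same sites. Borrowing that residue would make my forecast too gloomy.

But this column received the tank water itself under working conditions, so its totals apply as they stand. I'll divide iodate released by iodate bound for each cycle, list the first separately, and send operations the later values as the routine recovery.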